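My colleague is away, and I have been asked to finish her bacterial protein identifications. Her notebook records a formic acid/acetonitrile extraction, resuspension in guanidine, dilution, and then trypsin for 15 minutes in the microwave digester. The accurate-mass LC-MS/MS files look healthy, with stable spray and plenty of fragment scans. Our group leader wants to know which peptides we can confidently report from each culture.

The natural first move is to search with two missed cleavages and raise that to three if the matches look poorly cleaved. But that check is circular, because peptides with four or five uncut sites cannot appear among those matches. After her quick, hot digest, heavily miscleaved material may be the bulk of the sample. Five could more than double my list, and three would recover only part of the difference.

Instead, I will histogram M = z × (m/z − 1.0073) across all fragmented precursors and see how much lies above 3,000 Da. Then I will set five missed cleavages, about 6,000 Da, and lengths and charges that span the data.

Since the payoff is not well established across laboratories, I will measure it on representative runs, stepping from two to five with 1% FDR and other settings unchanged. I will keep stepping if counts keep growing, and use the lowest near-plateau value throughout. Finally, I will check the newcomers for extra uncleaved sites, clear separation from decoys and correctly assigned isotope envelopes.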